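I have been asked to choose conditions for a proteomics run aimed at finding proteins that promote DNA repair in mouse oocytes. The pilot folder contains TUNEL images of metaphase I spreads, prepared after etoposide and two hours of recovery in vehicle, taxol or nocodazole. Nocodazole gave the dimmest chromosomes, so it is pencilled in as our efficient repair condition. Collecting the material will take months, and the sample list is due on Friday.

Every protein hit will be interpreted through that label, and it could be backwards. Bivalents that carry breaks and then recover without microtubules become disorganised, which probably keeps the labelling enzyme from the DNA ends. They can look dim while remaining badly damaged.

I will reopen the images and score the fraction of cruciform bivalents in each recovered group. Normal chromosomes in nocodazole alone would settle nothing, since the disruption needs damage too. Nor would bright staining straight after etoposide, which precedes the recovery period.

Before bulk collection, I need comets on undamaged, freshly damaged and recovered oocytes for each condition, because lysis removes the access problem. I will run alkaline comets, plus neutral ones for double-strand breaks. For each assay and replicate, the fraction remaining is (recovered − undamaged)/(freshly damaged − undamaged). Nocodazole earns its label only if the comets also show less damage remaining than in vehicle.

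Friday's list will describe that arm as "spindle absent, damage probably under-detected", with its collection on hold until the comets are scored.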